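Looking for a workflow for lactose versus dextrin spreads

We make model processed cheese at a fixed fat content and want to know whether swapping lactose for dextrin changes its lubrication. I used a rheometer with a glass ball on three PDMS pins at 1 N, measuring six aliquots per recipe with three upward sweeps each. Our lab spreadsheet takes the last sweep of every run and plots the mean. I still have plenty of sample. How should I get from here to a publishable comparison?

A quick plot from that spreadsheet could make the spreads look more slippery, and more alike, than they are. Sliding apparently fuses fat droplets into a persistent film, lowering and narrowing the low-speed friction peak. Lactose spreads may change considerably while dextrin-rich ones change little, so the last sweep can hide part of the recipe effect. Base the comparison on sweep one.

1. Confirm that every run began with a fresh aliquot, the same handling and rest, and no running-in with cheese present. Repeat any that did not.

2. For each recipe and sweep number, calculate the mean and standard deviation over the six aliquots at every speed. If you have independent batches, report the deviation across those.

3. Publish the mean first sweep as the representative Stribeck curve. Display the second and third separately to show how each spread withstands shear.

4. Examine unsmoothed, untrimmed first sweeps for a dip, possibly near 0.3–0.5 mm/s, though your rig may differ. It may mark coalescence, in which case the rest of that sweep describes changed material.

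5. Work out (μ₁ − μ₃)/μ₁ per aliquot, where μ₁ and μ₃ are the first and third peak heights. No typical value is established. A value near zero, with no narrowing or dip, points to a shear-stable spread.

6. Compare the recipes' first sweeps at the boundary peak and at speeds fixed in advance, such as 20 and 80 mm/s. Gaps tend to be smaller in the proposed eating range of 2–200 mm/s. Check whether the order holds in later sweeps too.

7. Put a stable Newtonian oil through the same sequence on new pins. If its friction falls similarly, condition and clean the pins, then remeasure your spreads.

In the paper, describe coalescence as an inference unless microscopy before and after sliding supports it. Avoid claiming that first sweeps predict mouthfeel better, which remains unproven.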